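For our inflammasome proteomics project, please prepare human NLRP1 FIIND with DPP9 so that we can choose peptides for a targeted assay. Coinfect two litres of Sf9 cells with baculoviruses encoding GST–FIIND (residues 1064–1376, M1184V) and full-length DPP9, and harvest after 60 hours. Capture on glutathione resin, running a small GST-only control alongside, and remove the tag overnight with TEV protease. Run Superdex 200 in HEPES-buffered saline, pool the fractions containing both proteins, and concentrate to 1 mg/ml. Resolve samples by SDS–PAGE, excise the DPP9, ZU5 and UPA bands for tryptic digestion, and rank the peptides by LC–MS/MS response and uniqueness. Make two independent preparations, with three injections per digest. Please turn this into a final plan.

What I need from this preparation is enough identifiable protein to compare peptides, which is a modest demand. Ten micrograms of complex should contain tens of picomoles of each component, while an injection needs around a hundred femtomoles. Even if two litres yielded only 100 µg, and I lost nine tenths during gel digestion, I would have plenty.

Incomplete autoprocessing could weaken the ZU5 and UPA bands, but M1184V should favour cleavage, and some remaining uncleaved FIIND is compatible with DPP9 binding. I expect a mixture. Its exact stoichiometry matters little, since I am ranking peptides within each protein. Likewise, partial dissociation on the column would cost material that I can probably spare.

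Cleavage after residue 1212 should give fragments of roughly 17 and 19 kDa, close enough that my slices might overlap. However, their peptides map to different sequences, so the spectra will sort them out. GST and TEV run near 26 to 28 kDa, uncleaved FIIND near 35 kDa and DPP9 near 100 kDa, so none should obscure the small bands. Insect proteins should also be distinguishable by sequence, and the GST control shows what sticks nonspecifically.

The peptide covering residue 1184 will represent only one allele, and those at the construct ends may not exist in native NLRP1. Those should drop out when I judge uniqueness against the human sequences, as should peptides shared with DPP8. Fragments this small may offer only a handful of good candidates, and their response could differ in lysate, but changing the purification would fix neither limitation.

I'll go ahead as written, with two independent preparations taken through capture, tag removal, gel filtration and digestion of the three bands. I'll inject each digest three times and choose the unique peptides that respond strongly in both preparations.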